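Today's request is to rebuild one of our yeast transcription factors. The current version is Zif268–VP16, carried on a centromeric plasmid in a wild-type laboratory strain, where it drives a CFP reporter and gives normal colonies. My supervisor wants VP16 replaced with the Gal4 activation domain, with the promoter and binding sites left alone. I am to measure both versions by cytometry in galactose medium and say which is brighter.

The incoming domain is another activator, and that settles my design. I would move to TetR if I were attaching Tup1 or the Sin3 C-terminus, because those Zif268 fusions can cripple growth, probably by silencing essential genes at stray binding sites. Nothing in this construct recruits a corepressor, so I will keep Zif268 and make the swap as requested. I will transform both versions into the same strain, note colony growth as I always do, and compare median CFP after subtracting the signal from a reporter-only control.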